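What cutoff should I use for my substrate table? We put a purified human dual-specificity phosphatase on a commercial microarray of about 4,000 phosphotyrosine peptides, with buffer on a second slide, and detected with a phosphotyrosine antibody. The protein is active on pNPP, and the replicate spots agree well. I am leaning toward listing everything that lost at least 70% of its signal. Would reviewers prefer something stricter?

Call them candidates for now, and confirm the best ones in solution before worrying about a cutoff. No threshold distinguishes phosphate removal from your protein parking on a spot and keeping the antibody off. Even a dead enzyme can produce more apparent hits than a working one. Neither pNPP activity nor good replicates rules this out, and there is no established false-positive rate, so you have to test your own preparation.

Order soluble top hits, a randomly picked non-hit and a known substrate. Add enzyme, quench at several times with 1% trifluoroacetic acid, and measure both peptide forms by HPLC. Real hits will accumulate product, and the non-hit should not.

For the wider table, repeat the array with the same concentration of catalytic mutant. Look into any overlap before discarding it, as cysteine mutants can hold on to genuine substrates. Check that 100 µM orthovanadate preserves staining, remembering that it can block binding too. Also probe a treated slide for your enzyme, and strip an enzyme and buffer pair before staining (20 minutes each in 6 M and 3 M urea, then water). Spots that recover were masked.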